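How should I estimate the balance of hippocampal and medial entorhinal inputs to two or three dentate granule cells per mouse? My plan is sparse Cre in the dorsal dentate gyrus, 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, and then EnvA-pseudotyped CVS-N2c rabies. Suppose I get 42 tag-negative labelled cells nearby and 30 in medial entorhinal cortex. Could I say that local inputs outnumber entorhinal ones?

Not yet. Up to about 20 nearby cells get labelled even without Cre, and they show no clear tag, so they inflate your hippocampal count. Medial entorhinal cortex is free of this background.

Run a few no-Cre mice matched for virus lots, doses and survival time. Subtract their highest local count from your hippocampal count, leaving the entorhinal count alone. A control maximum of 17 would turn 42 versus 30 into 25 versus 30, and your claim would fail. Say that local inputs predominate only if they still lead after subtraction.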